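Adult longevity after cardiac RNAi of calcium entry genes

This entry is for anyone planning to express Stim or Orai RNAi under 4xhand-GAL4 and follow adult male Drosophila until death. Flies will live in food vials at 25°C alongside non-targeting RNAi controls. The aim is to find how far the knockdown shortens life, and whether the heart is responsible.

1. Remove the wings from knockdown and control males on the day they eclose. These knockdowns leave many adults with blistered or torn wings, and carrying them causes much of the early death. Intact flies therefore overstate the cardiac cost. Clipping controls too keeps the handling equal.
2. Prepare matching clipped groups with tinC-GAL4. This driver spares the wings and costs far less lifespan, although it impairs contractility more. It is needed because clipping alone cannot show that the remaining deaths are cardiac.
3. Use 20–30 males per group, at no more than ten per vial, and run three independent curves so that no single batch decides the result.
4. Score deaths and transfer survivors every three days, which keeps the food fresh and the records comparable.
5. Subtract knockdown lifespan from that of controls with the same driver and wing treatment. With 4xhand-GAL4, expect a real deficit of roughly 12 days, less than half that of winged flies.
6. Report both drivers' clipped deficits together, and attribute a loss to the heart only where tinC-GAL4 supports it.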